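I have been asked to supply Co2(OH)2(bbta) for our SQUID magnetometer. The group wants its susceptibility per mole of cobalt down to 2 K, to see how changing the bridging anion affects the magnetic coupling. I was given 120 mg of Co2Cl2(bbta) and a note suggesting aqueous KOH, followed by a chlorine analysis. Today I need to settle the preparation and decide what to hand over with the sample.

The magnetometer adds up the signal from every cobalt phase in the holder, so this job depends on bulk purity. KOH can yield significant Co(OH)2 along with the framework, and that solid is magnetic too. It would distort both the moment and the mass I divide by, yet the sample could pass a chlorine test.

Concentrated hydroxide probably takes cobalt away from the linker, and working without air would not stop that. I will use ammonia. From [OH⁻] ≈ √(Kb × C), with Kb = 1.8 × 10⁻⁵, a 1 M solution holds about 4 mM hydroxide and makes more as the exchange uses it.

1. I will desolvate the chloride and save its diffraction pattern as my baseline.
2. I will cover it with 1 M aqueous ammonia at 1 mL per mg, about 120 mL, for 24 hours at room temperature.
3. I will filter and renew the solution twice, making three full soaks.
4. I will move the solid into room-temperature water for three days, changing it each day and going longer if it still tests basic.
5. I will filter and rinse with methanol, expecting a yellow-orange powder.
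6. I will heat it under vacuum at 160 °C for 12 hours, then keep it and load it under nitrogen.

To demonstrate exchange, I want almost no chlorine and one O–H stretch around 3650 cm⁻¹. For purity, I will inspect 19°, 32.5° and 38° 2θ with Cu Kα radiation for Co(OH)2. Fluorescence can mask those peaks and amorphous material will escape notice, so I also want a BET area around 1500 m²/g and an analysis close to the calculated 23.25% C, 1.30% H and 27.11% N. Leftover chloride would call for a fourth soak.

Laboratories have not had uniform results, and these conditions may not be optimal. My own checks will decide whether I release the sample.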